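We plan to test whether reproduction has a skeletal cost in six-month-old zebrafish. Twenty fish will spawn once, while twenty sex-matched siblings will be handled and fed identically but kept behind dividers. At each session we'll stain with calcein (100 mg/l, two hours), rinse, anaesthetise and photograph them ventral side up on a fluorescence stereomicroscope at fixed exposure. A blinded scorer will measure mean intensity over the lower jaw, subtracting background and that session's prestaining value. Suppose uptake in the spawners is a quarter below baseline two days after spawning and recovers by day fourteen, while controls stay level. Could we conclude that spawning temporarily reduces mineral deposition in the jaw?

The design establishes a change in fluorescence, so the task is to see whether anything other than mineral deposition could produce it. Handling, anaesthesia, feeding and lamp drift are shared with the controls, which stay level. Calcein retained from earlier sessions is removed by the prestaining subtraction, and blinding deals with scorer bias. Spawning could alter ventilation or calcium balance and hence dye delivery, although a two-hour bath given two days later makes a brief effect of exertion an unlikely cause.

The remaining assumption is that the light comes from bone. A stereomicroscope provides no optical sectioning, so a ventral image of an adult jaw sums fluorescence from the skeleton and the skin covering it. That skin carries breeding tubercles, keratinised epidermal structures that are shed and renewed. They are particularly developed in males, but cannot safely be assumed absent from the female jaw. Contact during spawning could wear away or dislodge their caps, whereas fish behind dividers would keep theirs.

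If those caps take up calcein, losing them would lower the signal at day two, and epidermal renewal could restore it within a fortnight. Their affinity for the dye is a supposition here, but a reasonable one, since cornified and damaged surfaces often retain dyes. Being superficial, they would meet the full bath concentration and be imaged without attenuation, so even small structures could supply a quarter of the signal. Prestaining subtraction would not remove this newly bound dye, and sex matching would not help because only the spawners experience the contact.

The entire predicted pattern could therefore arise with no change in bone. The signal should be localised in undecalcified jaw cryosections from additional stained spawners and controls at day two, with epidermis and bone surfaces measured separately. Unless the deficit proves to lie at the bone, the result shows only a temporary fall in jaw-region calcein uptake, and calling it reduced mineral deposition carries a real risk of mistaking skin wear for a skeletal cost.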